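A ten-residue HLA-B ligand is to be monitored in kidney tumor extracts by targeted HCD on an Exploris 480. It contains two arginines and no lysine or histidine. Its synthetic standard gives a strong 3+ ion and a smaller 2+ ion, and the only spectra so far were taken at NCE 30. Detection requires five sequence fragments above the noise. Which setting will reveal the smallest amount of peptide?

Begin with the detection rule. Fragment signals shrink roughly in proportion to peptide amount, so five remain visible only while the fifth strongest does. The quantity to maximize is therefore F(E), the absolute intensity of the fifth-ranked fragment at energy E.

F rises as the precursor breaks and falls as its fragments break again. Where it peaks depends on how easily cleavage starts. Arg, Lys and His side chains hold protons, whereas an unheld proton is thought to promote cleavage. Count those residues anywhere in the peptide, omitting the N-terminal amine. Here the count is two, so the 2+ ion has no spare proton and should start around 26 to 30. The 3+ has one and may peak in the mid-teens, about half the default.

Across a population of ions, that proton can reach many different bonds. Several fragments can thus become abundant together, and scoring the fifth does not push the peak into the twenties. Nor does F reward depleting the precursor, which can cost long fragments.

This argument gives no exact value, and a gap of about ten units between charges is only thinly supported. Measure F as follows.

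1. Infuse the standard with no other precursor in its isolation windows.
2. Scan each charge from NCE 4 to 42 in increments of 2, with five scans per value, randomized against spray drift.
3. Remove precursor-derived ions and fragments shorter than three residues, which say little about identity.
4. Average the replicates, rank afresh at each energy, and locate the maximum of F, confirming a decline on both sides.
5. Compute gain = F(best)/F(30). A clear benefit requires at least 1.5, with p below 0.05 by a one-sided Welch's test.
6. Establish the dominant charge by LC-MS and acquire reference spectra at its optimum.

The result applies to individually targeted precursors on this instrument.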